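Cysteine replacement is meant to identify the residues that anchor an enzyme's iron-sulfur cluster. Yet an enzyme missing one of three anchors can remain substantially active after its cluster is chemically rebuilt, probably because excess iron and sulfur fill the weakened site. In general, damage mistaken for removal makes a contributing part look unnecessary.

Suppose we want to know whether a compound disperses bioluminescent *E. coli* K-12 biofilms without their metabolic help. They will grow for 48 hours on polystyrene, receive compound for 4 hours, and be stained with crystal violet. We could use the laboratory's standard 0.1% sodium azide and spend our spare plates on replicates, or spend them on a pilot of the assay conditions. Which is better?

The first option also takes impairment for shutdown, though a surviving fraction may carry the response. Azide corresponds to the single replacement, and dispersal to the enzyme's activity. A compound that needs working cells could be credited with attacking the matrix.

Choose the pilot. Established *Salmonella* biofilms in dilute broth need about 6% (w/v) azide for 2 hours, which casts suspicion on 0.1% without fixing the dose for *E. coli*. Test 0.5–10% beside azide-free wells, reading luminescence every 15 minutes, and take the lowest dose that holds it at background. Weigh this potentially lethal salt in a hood, and rinse it out before any acid step. Maintain the dose during treatment, confirm that it preserves biomass, and test whether blocked dispersal returns after washout.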